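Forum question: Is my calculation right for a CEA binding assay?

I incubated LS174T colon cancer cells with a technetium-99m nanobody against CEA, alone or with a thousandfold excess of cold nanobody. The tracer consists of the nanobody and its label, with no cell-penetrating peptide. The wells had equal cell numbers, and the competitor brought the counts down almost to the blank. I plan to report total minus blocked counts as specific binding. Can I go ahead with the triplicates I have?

Best answer: Yes, that calculation suits your tracer.

It becomes doubtful when a ligand carries something like penetratin. Such a conjugate can bind substantially to cells without the receptor, and excess plain nanobody may remove some of that binding too. The blockable signal then mixes receptor binding with displaceable background. In that case, you would test receptor-negative cells with and without competitor and discount whatever drop they showed.

Your nanobody has no such peptide, so that source of background is absent. Its nearly complete blocking is also what one expects from a well-behaved unmodified nanobody. Nothing you describe calls for an extra correction.

Convert each well to a percentage of added activity, average the triplicates, and subtract the blocked mean from the total mean. For independent wells, the standard error of that difference is the square root of the sum of the two squared standard errors. Report it as specific binding, along with the cell number, both concentrations, the incubation time and the temperature.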